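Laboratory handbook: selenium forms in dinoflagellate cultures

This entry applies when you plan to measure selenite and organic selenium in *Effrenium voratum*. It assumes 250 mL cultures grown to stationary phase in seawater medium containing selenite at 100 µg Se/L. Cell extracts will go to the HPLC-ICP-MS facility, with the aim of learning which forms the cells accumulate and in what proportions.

The selenite you measure depends on how you wash the cells. Repeated isotonic washes lower it strongly, yet still leave more than washes containing phosphate. A saline-rinsed pellet therefore cannot simply be taken to represent the cell interior.

1. Divide each culture into two portions. Proportions shift with the wash, so you need results with and without phosphate.
2. Collect the cells at 5,700 × g for 20 minutes at 4 °C. Do not use GF/C glass-fiber filters, which leave more selenite, sometimes severalfold more, despite additional washing.
3. Resuspend the first pellet in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. The salt maintains osmotic balance, and the phosphate reduces selenite while leaving organic selenium largely intact.
4. Resuspend the second pellet in the phosphate-free equivalent, matched for pH and osmolality. This supplies the plain-wash value. Use this portion for any phosphorus assay, since the other wash would contaminate it.
5. Spin both at 3,800 × g for 10 minutes at 4 °C and pour off the supernatants. Complete three washes in total with fresh lots of the same solutions, because a single rinse leaves much more selenite.
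6. Count the recovered cells and extract both portions alike, so that cell loss is not mistaken for selenium removal.
7. Spike an aliquot of extract with selenite standard to check the peak assignment.
8. Record the peak left after phosphate as putative, wash-resistant selenite. What was removed most likely came from trapped medium and cell surfaces, but washing cannot establish location.
9. Report amounts and proportions for both portions, each with its wash recipe, so readers can see how much preparation affects the answer.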